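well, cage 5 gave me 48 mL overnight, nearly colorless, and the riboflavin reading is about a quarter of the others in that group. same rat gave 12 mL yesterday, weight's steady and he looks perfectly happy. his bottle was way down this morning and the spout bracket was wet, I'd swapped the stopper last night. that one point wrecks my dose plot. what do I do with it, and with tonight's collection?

The bottle almost certainly leaked into the collector. Four times the volume at a quarter of the concentration means he excreted about the usual amount of riboflavin.

Plot amount per collection (concentration times volume) for every rat, using the full 48 mL for him, and the point should fall into line. The riboflavin to creatinine ratio also cancels the dilution. Flag the leak, and exclude the point if the collector overflowed or the reading was below your quantification limit.

For tonight:

1. Refit the old stopper or use another bottle, then hang it filled over a dry paper towel for 30 minutes to check for drips.
2. Dry the bracket and funnel, and position the spout so drips miss the funnel.
3. Weigh the bottle before and after, and collect as usual, with the tube in foil because riboflavin is light sensitive.

If the volume is high again with a dry bracket, check specific gravity and glucose on a fresh, directly caught sample, and call the vet if it's dilute or glucose positive.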